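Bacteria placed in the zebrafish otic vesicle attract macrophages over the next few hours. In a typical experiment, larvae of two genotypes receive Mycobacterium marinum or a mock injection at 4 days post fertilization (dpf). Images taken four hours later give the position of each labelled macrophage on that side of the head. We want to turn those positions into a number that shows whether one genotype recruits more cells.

The right count follows from how the cells reach those positions.

1. Macrophages near an infected ear were already resident, came to the needle wound, or came because of the bacteria. Call the mean number in the first two classes B and the mean number in the third R. We want R.

2. Reaching the ear and entering it are separate events. If a fraction f of the recruited cells enters, fR lie inside and (1 − f)R lie outside.

3. An interior count therefore gives fR after mock subtraction. At 3 dpf, enough cells enter for this to reveal recruitment defects. At 4 dpf, entry is poorer and cells accumulate around the vesicle. Even if both genotypes share the same f, their true difference is multiplied by that fraction and may disappear into the variation between larvae.

4. We cannot simply divide by f. The evidence for reduced entry is qualitative, and neither its size nor its cause is established. However, fR + (1 − f)R = R. Recording interior and surrounding cells separately and adding them removes the unknown fraction. This is the essential step.

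5. The surrounding region must reach as far as the extra cells do. In a pilot, plot macrophage density against distance from the wall for infected and mock-injected wild types. The excess ends where the curves meet, so fix the band's edge there before comparing genotypes.

6. Within the combined region, infected larvae average B + R, while mocks estimate B. For each genotype, it follows that R = mean infected (inside + band) − mean mock (inside + band).

7. This reasoning assumes that the region captures the accumulation. Check by filming a few larvae from about one to five hours after injection, and confirm that modest changes in band width preserve the conclusion.

To use the wall alone as the boundary, perform the injections at 3 dpf.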